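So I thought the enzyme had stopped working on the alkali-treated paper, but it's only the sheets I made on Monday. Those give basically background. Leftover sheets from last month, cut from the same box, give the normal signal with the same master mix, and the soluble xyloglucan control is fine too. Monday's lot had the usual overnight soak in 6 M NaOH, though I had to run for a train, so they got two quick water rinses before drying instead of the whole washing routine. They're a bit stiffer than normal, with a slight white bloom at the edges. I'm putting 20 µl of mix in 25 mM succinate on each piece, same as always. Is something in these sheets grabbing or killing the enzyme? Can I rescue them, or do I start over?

It's almost certainly leftover alkali, and you can probably rescue the sheets. Two rinses won't clear 6 M NaOH, and the white bloom is likely sodium carbonate formed as it dried in air. Your 20 µl contains only 0.5 µmol of succinate, which a fraction of a microlitre of that soak would overwhelm, leaving the pH far too high for the enzyme.

To check, wet a Monday offcut and an old one with 20 µl of water each and press them onto pH strips. I'd expect Monday's to read 10 or above.

To rescue them:

- Wearing gloves and eye protection, wash in several large changes of water, handling the wet sheets gently.
- Soak in 1% acetic acid for 15 to 30 minutes, checking that the bath stays acidic.
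- Wash in water until the washings match your fresh water's pH, then dry as usual.
- Confirm that a drop of assay buffer keeps its pH on the paper, then assay a few pieces alongside last month's.

If the signal matches, carry on. If it stays low at the correct pH, or the sheets remain stiff, make a new lot, since drying in alkali may have changed the cellulose's accessibility. For a quantitative comparison with earlier results, I'd start a fresh soak tonight anyway. Stronger buffer is no substitute for washing.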